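When the methanotroph Methylococcus capsulatus grows on oxygen-poor methane feed in an intermittently sealed shake-flask respirometer, its oxygen transfer rate (OTR) rounds gradually into its plateau. The rise starts to slow roughly six to nine hours before it levels off. Cultures in air usually turn a sharp corner at oxygen limitation, so it is tempting to treat everything before the plateau as unrestricted growth. Here, that puts the end of exponential growth hours too late and underestimates the growth rate.

The cause is not established. Headspace oxygen falls by up to a tenth of its value during each closure, and also declines as the culture grows. This shrinks the driving force for transfer and may explain the rounding. Alternatively, the cells' own respiration may slow progressively as dissolved oxygen falls. The following checks work either way.

1. Estimate the OTR ceiling, the transfer coefficient times the oxygen saturation concentration for your feed gas. A shake-flask correlation using osmolality, shaking speed, orbit, flask diameter and fill works; under the conditions below, expect plateaus 1–2 mmol/L/h beneath its prediction. Check too that methane uptake stays well below its own transfer capacity.

2. Run several filling volumes, aligning their exponential phases if lags differ. Under transfer limitation, larger fills slow earlier and plateau lower.

3. Plot ln(OTR) against time, and compare when it stops being linear with when OTR levels off. The interval between them is the shoulder.

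4. Do not diagnose nutrient shortage from rounding alone, or exclude it from plateau height. Nitrate shortage also bends the curve, earlier with less nitrate, but this nitrogen-fixing strain then climbs more slowly to the same plateau. If the bend is the same at every fill, vary nitrate and see whether it moves.

The shoulder is known for one strain in nitrate mineral medium at 37 °C, with 3.4% oxygen, 5.9% methane and 5–20 mL fills shaken at 350 rpm on a 50 mm orbit. Whether it appears with other organisms, at other oxygen levels or in continuously vented vessels is open, so check the curve's shape in any run with oxygen-poor gas. If your corner is sharp, no allowance is needed.

If larger fills plateau lower, near their predicted oxygen ceilings, and methane transfer has capacity to spare, treat the plateau as oxygen transfer limitation. Take the end of unrestricted growth from where ln(OTR) leaves its first straight rise, and exclude the shoulder from growth-rate fits.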